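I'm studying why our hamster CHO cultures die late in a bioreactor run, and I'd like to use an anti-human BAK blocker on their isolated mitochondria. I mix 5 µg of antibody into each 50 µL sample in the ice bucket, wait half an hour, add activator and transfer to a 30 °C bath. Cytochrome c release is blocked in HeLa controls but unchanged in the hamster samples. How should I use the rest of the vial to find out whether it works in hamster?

Most people would raise the dose first, but that could empty the vial while binding remains slow in the cold. Any hamster BAK still unbound when activator arrives can cause release that later binding cannot reverse. Keep your dose and move the half-hour wait into the 30 °C bath, adding activator only afterward. Carry along an iced set for comparison, plus warmed activator-free controls with and without antibody. If protection is partial, wait longer before increasing the dose. Warming may not help this antibody, but try it before ruling out hamster.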